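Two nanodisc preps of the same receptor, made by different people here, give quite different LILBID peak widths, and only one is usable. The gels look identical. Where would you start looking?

Start with the final buffer exchange, since residual salt broadens LILBID peaks and is invisible on gels. I'd check in this order:

1. Desalt both preps twice into the same ammonium acetate and run them consecutively at matched concentration and laser energy. If they converge, it was salt, glycerol or settings.
2. Compare SEC traces. Earlier or broader elution suggests excess lipid or aggregation, so take a narrower cut or lower the lipid ratio, and avoid freezing.
3. Compare detergent removal, and give the poor prep fresh Bio-Beads for two hours if it had less.
4. Check lipid stocks, since evaporated chloroform changes the ratio and oxidation adds heterogeneity. Confirm both used the same lipid, as DMPC or DOPG can leave more adducts on the scaffold than DMPG.

If nothing shows up, have both people reconstitute one receptor batch side by side with shared reagents. Watching each other often reveals the unwritten step.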